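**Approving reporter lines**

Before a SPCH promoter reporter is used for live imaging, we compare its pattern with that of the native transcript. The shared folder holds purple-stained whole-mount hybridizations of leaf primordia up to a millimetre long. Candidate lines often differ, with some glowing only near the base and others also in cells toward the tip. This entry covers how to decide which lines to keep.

Most people would first pick the lines matching the purple zone. That risks discarding faithful reporters, because chromogenic staining can leave isolated SPCH cells undetected. Build the reference as follows.

1. Hybridize wild-type primordia with antisense and sense DIG probes, then wash stringently. The sense probe reveals background.
2. Quench in hydrogen peroxide and block, since tissue peroxidases and stray antibody both create false signal.
3. Use mouse anti-DIG, then peroxidase-coupled goat anti-mouse, with washes following each, and develop in Alexa Fluor 488 tyramide. This amplification is the key to seeing lone cells. Titrate it until sense tissue is blank.
4. Incubate for two days with 1% Calcofluor White in ClearSee, so that signal can be assigned to cells.
5. Record confocal stacks through to the apex, because the disputed cells lie there. Accept granular clusters in the epidermis.
6. Keep lines whose positive cells span the same relative positions in similarly sized primordia, allowing for reporter protein outlasting the transcript.
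7. Compare the reference with the archived images. Evidence for missed expression is sparse, and the archive may prove adequate.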